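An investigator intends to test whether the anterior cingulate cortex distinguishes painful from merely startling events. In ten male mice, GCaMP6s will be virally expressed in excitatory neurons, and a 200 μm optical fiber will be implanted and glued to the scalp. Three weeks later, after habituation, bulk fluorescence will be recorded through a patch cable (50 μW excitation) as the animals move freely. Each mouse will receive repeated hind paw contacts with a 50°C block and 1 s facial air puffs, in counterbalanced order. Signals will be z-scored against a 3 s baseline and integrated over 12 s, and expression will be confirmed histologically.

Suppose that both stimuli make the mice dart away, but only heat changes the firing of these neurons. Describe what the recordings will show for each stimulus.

The signal begins as calcium entry into active neurons, which brightens GCaMP6s for a second or more. By assumption, only heat changes this source. The emitted light must then cross tissue, where changes in blood volume can absorb some of it. Startle could produce a small haemodynamic dip this way, although that alone would usually be modest beside a good calcium response.

The light must next enter the fiber, which collects mainly from within a few hundred micrometres of its tip. A stable reading requires that tip to stay fixed relative to the brain. Here the fiber is glued to the scalp, which slides over the skull by millimetres. When a mouse darts, inertia and cable drag will tilt the fiber or move it in and out. Even tens of micrometres can change which cells are illuminated and how much fluorescence is collected, so the resulting shifts could rival or exceed the calcium signal. Three weeks of such movement will also damage tissue around the tip, and some implants will probably loosen or come out.

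Nothing downstream removes this error. No calcium-independent reference channel is described, and z-scoring against a quiet 3 s baseline turns movement into large scores. A fiber that settles in a new position contributes an offset throughout the 12 s integral. Because darting follows both stimuli, the artifacts are time-locked and need not average away. Histology can confirm expression without establishing mechanical stability.

The recordings will therefore probably show deflections after both heat and air puffs, often abrupt and variable in size and sign. The puff response will be artifact, while the heat response will mix similar artifact with a real, possibly obscured, calcium change. The cortex could falsely appear unselective. The fiber should be anchored to the skull with dental cement, with a reference channel near 405–415 nm to assess residual motion.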